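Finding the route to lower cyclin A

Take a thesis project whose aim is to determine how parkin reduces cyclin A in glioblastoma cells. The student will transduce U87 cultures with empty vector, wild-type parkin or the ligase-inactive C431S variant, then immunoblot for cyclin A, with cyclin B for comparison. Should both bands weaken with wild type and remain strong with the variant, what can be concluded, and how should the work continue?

This pattern leaves the mechanism undecided. Parkin is a transcriptional repressor as well as a ubiquitin ligase, and it represses both cyclin genes through a promoter element. In U87 cells, C431S impairs that repression. Treating the restored bands as proof of degradation can therefore assign a transcriptional effect to the wrong process.

1. Quantify mRNA alongside protein in all three cultures. The mutant remains a suitable control for any target whose mRNA is unaffected by wild type or lowered equally by both constructs. Where it represses less, as expected for these cyclins, continue below. Without mRNA measurements, assign no mechanism.

2. Join a nuclear export signal to the N terminus of wild-type parkin, retaining the catalytic cysteine. Deliver it by lentivirus for stable expression.

3. Verify localization by imaging and fractionation. Working at 4 °C, sediment nuclei for 5 minutes at 850 × g, then clarify the cytosol for 90 minutes at 20,000 × g. Probe for lamin B1 and tubulin to assess the fractions. Divide nuclear parkin signal by the sum of nuclear and cytoplasmic signals. A partial shift toward the cytosol is the normal outcome.

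4. Titrate wild type until its abundance equals that of the fusion. This step is essential to the interpretation, because the fusion accumulates to a much lower level and a shortage of parkin could be mistaken for an effect of location.

5. Remeasure transcripts and proteins against empty vector. The fusion represses neither cyclin mRNA and no longer reduces cyclin A protein. It still reduces cyclin B protein, making that cyclin a candidate for cytosolic degradation, to be tested through ubiquitination and half-life.

For cyclin A, a fall in both mRNA and protein with matched wild type, and in neither with the fusion, points toward transcription. Since moving parkin could also prevent it from degrading a nuclear protein, the student should test that lead directly by measuring parkin's occupancy of the cyclin A promoter and comparing reporters with and without the binding site.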